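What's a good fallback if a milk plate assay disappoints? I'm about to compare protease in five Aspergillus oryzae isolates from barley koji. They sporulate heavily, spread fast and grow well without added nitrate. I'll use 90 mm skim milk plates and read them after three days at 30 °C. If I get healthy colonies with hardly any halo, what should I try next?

Consider that you're looking for a footprint around something that keeps getting bigger. If the maker widens as quickly as the mark it leaves, you see almost nothing, however large the mark. Your colonies could be sitting on plenty of digested milk, and you'd wrongly write them off as weak.

A. oryzae can overrun its clearing like this. The natural response is to score earlier, but there may be too little enzyme by then. Try the fridge, where the fungus stalls and its secreted protease carries on slowly.

Start each plate with about 1,000 conidia and keep your three days at 30 °C. Pen the colony outlines on the base, wrap the plates against drying, and give them all seven days at 4 °C. Check that the colonies haven't passed the ink, then measure both the colony and any clearing that has emerged around it.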